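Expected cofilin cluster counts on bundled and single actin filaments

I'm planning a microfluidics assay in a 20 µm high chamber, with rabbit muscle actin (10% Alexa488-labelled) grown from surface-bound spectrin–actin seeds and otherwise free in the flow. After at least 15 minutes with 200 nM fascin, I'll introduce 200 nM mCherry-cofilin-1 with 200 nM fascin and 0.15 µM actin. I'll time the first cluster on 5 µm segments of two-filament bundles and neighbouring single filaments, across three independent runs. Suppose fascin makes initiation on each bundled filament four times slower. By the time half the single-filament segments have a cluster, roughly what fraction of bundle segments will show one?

What you will score is the first mCherry spot bright enough to detect anywhere along a segment. A bundle segment contains 10 µm of filament against 5 µm for a single, and a cluster on either filament counts. Two filaments, each initiating at a quarter of the usual rate, give half the single-segment rate. If fascin had no effect, bundles would score sooner, reaching 75% when singles reached 50%.

Could something hide or mimic that signal? A cluster must grow before you see it, so slower growth in bundles could look like slower initiation. However, detection needs only a modest number of cofilins, and the delay would have to be a substantial part of the median waiting time to matter. You can check it by extrapolating cluster intensity back to its onset. Young ADP-Pi actin would also suppress binding, but after 15 minutes most of the original polymer has released its phosphate. Just score that older region, away from the barbed ends that keep growing in 0.15 µM actin.

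Flow tension is another possibility, since it rises towards the anchor and could differ between bundles and singles. At ordinary flow rates I would roughly estimate a piconewton or less, shared between the two filaments in a bundle. Cofilin binding would have to be very force-sensitive for this to compete with a fourfold effect, which is unlikely. Neighbouring segments at similar distances from their free ends will also carry similar loads.

With roughly constant, independent initiation, the fraction of bundle segments still without a cluster is the corresponding single-filament fraction raised to the power of one half. When half the singles remain empty, that is √0.5, or 0.71. You should therefore expect about 29% of bundle segments, roughly three in ten, to show a cluster.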